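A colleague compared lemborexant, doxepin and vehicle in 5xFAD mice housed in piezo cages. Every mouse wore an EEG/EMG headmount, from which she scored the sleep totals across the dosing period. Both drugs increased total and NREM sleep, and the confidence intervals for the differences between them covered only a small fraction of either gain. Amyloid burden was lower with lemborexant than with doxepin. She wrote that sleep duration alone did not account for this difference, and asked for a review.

Her conclusion is supported. A claim like this runs into trouble when the drugs have been matched on sleep inferred from movement and breathing. An awake mouse sedated with doxepin can satisfy those criteria, so two drugs can appear to add equal sleep when one adds much less.

Although these mice lived in piezo cages, her totals came from brain and muscle recordings in every animal during treatment. Those signals separate quiet wakefulness from sleep. The floor sensors contributed nothing to the match, so there is no sensor bias to subtract and no reason to request a validation cohort.

The rest is ordinary review. She compared the drugs directly, examined NREM as well as total sleep, and showed that any remaining difference was small relative to the gain. She should report those intervals beside the amyloid comparison and keep her sentence as written. The word "alone" is appropriate, because equally long sleep may differ in depth, and her data do not establish an action independent of sleep. The analysis can go forward.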